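A microscopist would naturally assume that a microglial stain shows all microglia. In mixed rat brain cultures, however, the lectin IB4 lights up round, activated cells, while branched ones can fade into the background. Totals come out low, especially in untreated cultures.

Peptide researchers similarly expect β-sheets to give an X-ray scattering peak at 4.8 Å. Some β-sheet fibrils lack it, possibly because they pack obliquely, and can be declared sheet-free although infrared spectra show otherwise. In both cases, the signature of one variety has been made the definition of the class.

**Exercise**

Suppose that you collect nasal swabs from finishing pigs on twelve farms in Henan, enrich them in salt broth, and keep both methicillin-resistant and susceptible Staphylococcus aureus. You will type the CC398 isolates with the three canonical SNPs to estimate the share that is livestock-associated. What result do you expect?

**Solution**

The estimate rests on one signature, so any variety without it will be counted as something else. The SNPs correspond to the lectin or the peak, and the livestock lineage of Europe and North America to the variety that shows up. Provisionally expect mostly "human" calls, understating livestock association and falsely suggesting recent spread from people. The proportion is uncertain, since sampling has been sparse.

This expectation comes from a particular fact: China has its own animal-adapted CC398 clade, including pig MRSA, which carries the "human" SNPs. Build a recombination-masked core-genome tree with international references and Chinese animal, worker and patient genomes, including susceptible isolates. Count as regional livestock those that cluster with the animal isolates and lack a complete immune evasion cluster (scn, chp, sak). Seek support from tet(L), rather than the classic lineage's tet(M).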